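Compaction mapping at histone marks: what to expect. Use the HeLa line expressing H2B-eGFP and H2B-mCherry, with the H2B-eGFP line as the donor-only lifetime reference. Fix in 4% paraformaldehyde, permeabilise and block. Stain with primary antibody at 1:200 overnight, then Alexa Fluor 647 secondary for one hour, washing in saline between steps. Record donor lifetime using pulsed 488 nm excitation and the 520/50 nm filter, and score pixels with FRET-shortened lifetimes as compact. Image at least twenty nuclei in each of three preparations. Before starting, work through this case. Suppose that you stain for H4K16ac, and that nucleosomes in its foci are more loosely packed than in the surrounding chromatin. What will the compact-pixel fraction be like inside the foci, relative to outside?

FRET between H2B-eGFP and H2B-mCherry requires the two tags to lie within roughly 10 nm, and its efficiency falls steeply with distance. Where nucleosomes are loosely packed, fewer donors have an acceptor close by, so the eGFP lifetime stays nearer the donor-only value and fewer pixels are scored as compact.

Could the Alexa Fluor 647 concentrated in the foci act as a second acceptor and make them look compact? It would need both good spectral overlap with eGFP and close contact with many of the donors. It absorbs weakly where eGFP emits, and the two antibody layers hold most of the dye too far away, so any transfer will be slight beside that to mCherry. Its far-red emission is also excluded by the 520/50 nm filter. The stain therefore marks the foci without appreciably changing their lifetimes.

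Each pixel averages many nucleosomes, so expect some compact pixels in both regions, with the size of the gap varying between nuclei. The compact-pixel fraction will be lower inside the H4K16ac foci than outside.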